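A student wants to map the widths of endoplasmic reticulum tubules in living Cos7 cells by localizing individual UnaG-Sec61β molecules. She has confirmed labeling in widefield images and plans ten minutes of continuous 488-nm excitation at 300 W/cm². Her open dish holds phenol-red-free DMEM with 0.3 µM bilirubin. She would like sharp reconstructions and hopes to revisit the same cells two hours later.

**1. What should she change first?**

She should scavenge oxygen. Just before imaging, she should add 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3 µM bilirubin to phenol-red-free, high-glucose DMEM with 2% w/v glucose and 75 mM HEPES at pH 8. The HEPES counters the acid produced.

**2. UnaG switches off by photo-oxidation, so why not leave the medium aerated?**

Blinking continues with scavenger, and fresh bilirubin restores darkened molecules. The off-rate per second is about 0.02 × intensity in W/cm², versus 0.10 × intensity in air. Her events will therefore last roughly 170 ms instead of 33 ms and yield more photons. In air, many would be too dim to detect.

**3. Can she revisit the cells?**

She probably can. Prolonged intense light freezes unprotected cells, whereas this buffer lets Cos7 cells survive over three hours after up to 15 minutes at her intensity. Evidence covers only one line under epi-illumination and does not establish normal physiology. She should restore growth medium, then compare movement, shape and viability staining with unilluminated cells.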